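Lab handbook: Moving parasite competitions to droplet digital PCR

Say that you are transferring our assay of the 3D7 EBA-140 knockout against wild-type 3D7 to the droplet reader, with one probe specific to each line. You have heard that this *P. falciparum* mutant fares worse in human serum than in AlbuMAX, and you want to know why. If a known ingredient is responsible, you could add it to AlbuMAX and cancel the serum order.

The supplement causes the difference, but nobody knows by what mechanism. There is therefore no ingredient you can add as a substitute for serum. Keep the order and proceed as follows.

1. Make a single base of RPMI 1640 with 2 mM L-glutamine, 25 mM HEPES and 50 µM hypoxanthine. A shared base leaves the supplement as the only variable.
2. Complete one portion with 10% O+ human serum, without heat inactivation, and another with 0.5% AlbuMAX II. This step matters most. Serum cuts the mutant-to-parent ratio almost in half per cycle, whereas AlbuMAX hardly moves it. More precise counting cannot recover the serum cost from an AlbuMAX culture. If space allows, add a 50:50 blend, which gives an intermediate cost.
3. Set aside the supplement lots and O+ erythrocytes for the entire experiment, so that a change of materials cannot be confused with selection.
4. Grow the lines apart in each medium beforehand, so that mixing does not coincide with a medium change. Two cycles is a practical allowance.
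5. Combine synchronized rings 1:1 in duplicate 5 mL cultures at 5% hematocrit and 1% parasitemia. Matching stages makes genome counts comparable between lines. Feed daily and dilute to 1% every second cycle to prevent overgrowth.
6. Collect DNA at mixing and at least every second cycle for five to eight cycles, so that each slope rests on several points.
7. Calculate p = K/(K + W), where K and W are the Poisson-corrected knockout and wild-type concentrations. Run standards of 0, 25, 50, 75 and 100% knockout to reveal any probe bias.
8. Fit ln[p/(1−p)] against 48-hour cycles, since constant selection gives a straight line on this scale. The cost is minus the slope.

Enter the serum and AlbuMAX costs separately in the assay record.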